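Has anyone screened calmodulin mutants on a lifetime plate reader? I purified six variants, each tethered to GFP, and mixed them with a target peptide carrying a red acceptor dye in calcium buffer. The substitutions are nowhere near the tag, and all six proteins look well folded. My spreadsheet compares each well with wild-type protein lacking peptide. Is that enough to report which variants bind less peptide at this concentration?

Best answer: Not yet. Give every variant its own peptide-free wells on the same plate, in identical buffer. Change the spreadsheet to E = 1 − τ(variant with peptide)/τ(same variant without), with both lifetimes amplitude-weighted.

Your present formula credits every lifetime difference to binding. However, a well-behaved mutant can have a different GFP lifetime before any acceptor arrives, by as much as binding would change it. Evidence on such shifts is sparse and may not carry over to purified proteins, but the extra wells will show whether yours are affected.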